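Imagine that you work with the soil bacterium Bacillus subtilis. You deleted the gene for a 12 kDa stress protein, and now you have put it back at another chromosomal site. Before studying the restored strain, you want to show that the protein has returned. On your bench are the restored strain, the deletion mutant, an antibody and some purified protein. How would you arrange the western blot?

Most people would load lysate beside purified protein and expect two bands at one height. After all, identical denatured proteins should move together. Yet migration also depends on what else is in the well. The small E. coli protein CfaB can run higher in lysate than when purified, and adding lysate to the purified material raises its band too. Insist on a match to pure protein, and you may throw away a perfectly good strain.

So give your standard the same company as your sample, on the very first gel.

Begin by growing both strains alike and preparing lysates at equal cell equivalents. Next comes the essential move. Take some deletion lysate and add purified protein before the sample buffer, aiming for about the intensity of your test band. Now load four adjacent lanes: pure protein, spiked deletion lysate, restored strain and deletion lysate alone.

Compare lanes one and two. They contain the same target protein, so a gap measures what lysate does. Repeat the run to learn your tolerance. Then compare lanes two and three. If they agree near the expected mass, and lane four is empty there, accept the identification, even if both sit above lane one.

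Still uncertain? Add purified protein to the restored strain's lysate. One stronger band points to a lysate effect, while a stubborn doublet suggests something like degradation or incomplete processing. You can also hold the standard constant, reduce the deletion lysate and watch whether the gap closes.

Remember the limits. Your standard must be the same mature, untagged protein, since a tag can add a couple of kilodaltons that mixing will never remove. The blot shows production without showing location. Finally, the slowing is known for one protein in one laboratory, and the responsible component is unidentified. Lane two tells you whether it happens in your Bacillus samples.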